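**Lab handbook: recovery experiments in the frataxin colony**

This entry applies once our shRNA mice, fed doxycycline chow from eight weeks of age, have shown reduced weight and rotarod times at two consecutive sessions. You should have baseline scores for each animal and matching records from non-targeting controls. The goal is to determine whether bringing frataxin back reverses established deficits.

Simply withdrawing doxycycline is customary, but it also removes a mitochondrial translation inhibitor that may selectively harm deficient mice. Controls and genotype × withdrawal tests cannot separate these effects.

1. Titrate an shRNA-resistant frataxin AAV toward normal expression, because cardiac excess can kill.
2. **Randomize affected mice to this or empty vector with doxycycline unchanged**, so that differences reflect frataxin.
3. Run withdrawal alongside, because improvement there alone suggests drug relief, provided the vector worked.
4. Check doxycycline sensitivity in mice depleted by other means, because results elsewhere are mixed.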